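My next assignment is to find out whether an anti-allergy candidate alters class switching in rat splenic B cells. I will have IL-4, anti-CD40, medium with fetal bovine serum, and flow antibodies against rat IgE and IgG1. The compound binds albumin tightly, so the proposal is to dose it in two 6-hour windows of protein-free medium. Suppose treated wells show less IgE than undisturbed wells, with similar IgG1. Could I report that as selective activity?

I couldn't, because those wells would differ in medium as well as drug. Mouse splenic B cells stimulated this way, and otherwise kept in 15% fetal bovine serum, give that very pattern after two 6-hour withdrawals with no drug at all. They lose the serum's glucocorticoid activity, which supports IgE switching, while IgG1 is largely spared. That knowledge comes from mice, and I can't assume it carries over to rats.

So the medium gets tested first. I'll prepare one pool of stimulated rat cells and divide it in two. One portion will pass through both protein-free windows without compound. The other will be spun and washed on the same schedule but resuspended with serum. Both will have the same IL-4 and anti-CD40 throughout, and both will be washed back into growth medium after each window. At the end I'll measure the IgE-positive share of live B cells. If it is reliably lower without serum across repeats, the dosing procedure affects my assay, however healthy IgG1 looks.

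What would I add then? In mouse cultures, 2% B-27 brings IgE switching all the way back, but its albumin would bind my compound. Corticosterone or dexamethasone at 100 ng/mL restores switching in those cultures without protein. I would therefore try 100 ng/mL corticosterone in both windows, running it beside the unsupplemented and serum portions to see whether it helps rat cells. The serum portion has to stay in that test. Steroid lifts mouse IgE even when serum is present, so an increase alone would not tell me that anything had been lost.

For the drug experiment, vehicle and compound wells will share the same windows, washes and any steroid dose. I'll book the medium comparison first and replace the undisturbed controls with matched vehicle wells.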